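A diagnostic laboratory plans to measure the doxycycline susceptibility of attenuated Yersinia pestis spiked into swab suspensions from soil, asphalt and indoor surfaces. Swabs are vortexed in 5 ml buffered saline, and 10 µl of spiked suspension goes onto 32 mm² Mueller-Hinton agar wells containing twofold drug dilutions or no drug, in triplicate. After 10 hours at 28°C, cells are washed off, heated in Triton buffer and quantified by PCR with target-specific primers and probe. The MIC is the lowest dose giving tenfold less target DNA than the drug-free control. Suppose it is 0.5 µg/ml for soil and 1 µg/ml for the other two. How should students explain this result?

This assay uses DNA as a measure of growth. Bacteria in drug-free wells multiply, while those on an inhibitory dose of doxycycline stay near their starting number. At 28°C, Y. pestis doubles roughly every one and a half to two hours, so ten hours allows roughly thirtyfold to hundredfold growth. That is enough for inhibited wells to fall tenfold below the control, a gap of about 3.3 PCR cycles. The specific primers and probe keep other organisms on the swab from being counted.

The MIC can only take one of the values in the twofold dilution series. If the tenfold threshold is crossed near 0.5 µg/ml, a small difference in growth, recovery or PCR measurement decides whether that well qualifies. A ninefold reduction gives a reported MIC of 1 µg/ml, while an elevenfold reduction gives 0.5 µg/ml. For this reason, MICs within one dilution of each other are conventionally treated as agreeing.

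It is tempting to blame PCR inhibitors in soil, such as humic substances. However, the treated wells and their drug-free control receive the same small volume of the same suspension, so any inhibition should affect them similarly and largely cancel in the ratio. A difference of one dilution does not need a soil-specific mechanism to explain it.

Students should conclude that all three sample types give essentially the same MIC, 0.5 to 1 µg/ml, within the normal precision of the method. Both values are well below the usual doxycycline susceptibility breakpoint of 4 µg/ml for this species. The strain reads as susceptible in all three suspensions, and the result is not evidence that soil makes it more sensitive.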